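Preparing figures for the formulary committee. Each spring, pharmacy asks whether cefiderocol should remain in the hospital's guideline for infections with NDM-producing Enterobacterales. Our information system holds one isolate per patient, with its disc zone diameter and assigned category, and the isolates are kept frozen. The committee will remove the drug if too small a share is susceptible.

Cefiderocol discs can falsely indicate resistance in these organisms, even below the area of technical uncertainty (ATU).

1. Retrieve every isolate with a resistant or ATU result, since resolving only the ATU can leave many errors untouched.
2. Retest by iron-depleted broth microdilution, because drug uptake depends on iron. Count ≤2 mg/L as susceptible, subject to current breakpoints.
3. Add these susceptible isolates to the clearly disc-susceptible ones, divide by all isolates tested, and state the method.
4. Ask the committee to wait for this figure, because the disc-only rate could wrongly eliminate a scarce treatment.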